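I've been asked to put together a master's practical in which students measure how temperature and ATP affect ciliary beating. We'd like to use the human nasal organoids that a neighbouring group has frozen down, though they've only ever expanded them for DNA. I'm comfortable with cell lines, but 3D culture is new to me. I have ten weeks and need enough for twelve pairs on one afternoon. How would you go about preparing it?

I'd run a small differentiation pilot straight away, because cells that expand well don't necessarily make cilia. Nasal organoids often stay solid, leaving little room for the inward-facing cilia, so try opening their lumens first. This may not help every culture, so check it in your pilot. Also check the passage number, mycoplasma status, and that consent and biosafety approval cover teaching.

1. In weeks 1 and 2, thaw early-passage vials, ideally from two donors, and ask your neighbours to demonstrate their method. Use their expansion medium, with 10 µM Y-27632 for the first few days. Keep Matrigel on ice, set 30 µL domes in warm 24-well plates for 20 minutes, then add 500 µL medium.
2. In weeks 3 to 6, run the pilot. About ten days after passage, give a few wells four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshing on day 2. Check that lumens have enlarged, then switch to complete PneumaCult-ALI plus 10 µM DAPT, feeding every other day. Expect beating 6 to 10 days later, and compare the fraction beating with wells switched directly. Meanwhile, expand the rest, splitting about 1:3 every 7 to 10 days, and freeze backups.
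3. Start two class batches by the better method, about two and three weeks before the practical, since mature cultures last roughly two weeks. Allow three wells per pair plus spares, about 48 altogether, using separate dishes or plates for each pair. Fill empty wells with PBS to limit evaporation.
4. Once the pilot cultures beat, rehearse on the teaching microscopes, saving videos as a backup. Record for five seconds at 100 frames per second or more, using a 20× or 40× objective, and analyse with Fiji kymographs.
5. On the day, use HEPES-buffered medium and have students follow five organoids at room temperature, 30°C and 37°C, measuring the temperature in the dish. Expect roughly 5 to 8 Hz rising to 10 to 15 Hz. Finish with 100 µM ATP versus vehicle at a steady temperature, recording over five minutes.

The ATP response is the least dependable part, since cilia and many of the receptors face inwards. If it is weak in rehearsal, release the organoids with cold medium and pipette them into open fragments.

If nothing beats by week 6, order ready-differentiated nasal cultures such as MucilAir, which cost more but expose the cilia directly. Ask about lead times now.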